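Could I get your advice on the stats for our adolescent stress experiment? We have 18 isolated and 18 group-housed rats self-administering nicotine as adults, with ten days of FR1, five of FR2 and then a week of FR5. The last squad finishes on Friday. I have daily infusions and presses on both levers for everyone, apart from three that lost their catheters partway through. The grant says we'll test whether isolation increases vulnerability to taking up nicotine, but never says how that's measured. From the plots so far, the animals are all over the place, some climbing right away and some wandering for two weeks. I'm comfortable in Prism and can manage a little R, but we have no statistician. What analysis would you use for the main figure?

I'd plot daily infusions as group means over faint individual lines, with schedule changes marked. Use Prism's mixed-effects model with housing, day and their interaction, plus the Geisser-Greenhouse correction. Make the overall housing difference, with its confidence interval, your primary result. Keep every nonacquirer, and include the three catheter losses up to their last confirmed patency.

Add a panel showing both levers, since isolation can raise general activity. If infusions are very skewed, use a negative binomial model in R's glmmTMB, with random intercepts and slopes by rat.

To capture early versus late starters, use Kaplan-Meier curves of days to acquisition and a log-rank test, censoring rats that finish or lose patency without acquiring. Borrow a published criterion (checking its infusion cutoff against saline controls, if you have any) and keep this secondary, stating that you chose it after seeing the data. Count rats with substantial earlier intake that first reach 2:1 lever discrimination at FR5 as late acquirers, even if infusions fall. Report proportions after each ratio, since a gap that closes may just reflect slower discrimination.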